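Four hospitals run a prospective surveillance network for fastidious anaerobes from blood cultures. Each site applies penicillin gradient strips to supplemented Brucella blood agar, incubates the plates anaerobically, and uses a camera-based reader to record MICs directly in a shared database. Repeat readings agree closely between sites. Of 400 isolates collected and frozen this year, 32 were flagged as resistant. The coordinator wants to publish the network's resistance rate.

Question 1. The usual approach would be to confirm the 32 flagged isolates and publish 8% with a confidence interval. Why is that likely to be too low?

Answer. Strips tend to underread penicillin MICs in these organisms, and a camera records the same inhibition ellipse that a person would see. Sites can agree closely while sharing that bias, which no confidence interval covers. Any missed resistance is among the 368 unflagged isolates, so confirming only the flagged ones cannot find it. Perhaps half of the resistance could be overlooked. That size rests on little evidence, so the network must measure its own shortfall instead of doubling its figure.

Question 2. What laboratory work is needed?

Answer. Test all 368, or a random sample of them, by agar dilution, together with the 32. Make a doubling series of penicillin covering the breakpoint in Brucella agar supplemented with 5% sheep blood, hemin and vitamin K. Apply spots of about 100,000 colony-forming units and include reference strains. Incubate anaerobically for 48 hours, continuing only when growth on drug-free controls is poor. Interpret both methods with an identical breakpoint.

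Question 3. How should the results be assessed and published?

Answer. Look for at least 90% agreement within one doubling dilution and at least 90% agreement in category, noting mismatches that just straddle the breakpoint. The very major error rate, which should not exceed 3%, is false-susceptible results divided by reference-resistant isolates. Dividing by all isolates would make it look deceptively small. Weight any sampled isolates to represent all 368 in these checks.

Publish the reference rate. After random sampling, calculate p + (1 − p)q, where p is the confirmed flagged count divided by 400 and q is the resistant fraction of the unflagged sample. If all 32 are confirmed, this becomes 0.08 + 0.92q.

Without access to agar dilution, nitrocefin testing is a reasonable cross-check, though a negative result does not prove susceptibility. Give the strip count, percentage and interval, and state that susceptible results were unconfirmed and the real frequency may be considerably higher.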